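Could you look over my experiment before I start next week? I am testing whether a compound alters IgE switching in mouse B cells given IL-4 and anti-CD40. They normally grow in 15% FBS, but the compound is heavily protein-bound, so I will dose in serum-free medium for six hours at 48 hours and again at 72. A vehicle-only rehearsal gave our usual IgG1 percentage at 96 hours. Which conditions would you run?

Switching to IgE in these cultures reflects your two stimuli plus glucocorticoids supplied by the serum. Your dosing periods interrupt that third input long enough to reduce IgE. IgG1 scarcely depends on it, so your rehearsal does not validate the medium. I would proceed in three stages.

First, put the steroid back during dosing. Try corticosterone at 100 ng/mL and a few doses on either side, keeping the stimuli present. Avoid B-27, whose albumin may bind your compound. Wash and return the cells to serum afterward.

Second, calibrate without compound. From the same mouse, include unsupplemented cells and cells that never leave serum, with equal solvent and washes. Remove surface-bound IgE with one minute of 0.1% trypsin, quench in cold serum, fix, and stain intracellularly. Divide the IgE percentage points regained with steroid by those lost without it, and take the dose giving roughly one.

Third, use that dose for both compound and vehicle. If mechanism matters, add a steroid-free pair, because your compound might act by blocking the steroid's effect.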